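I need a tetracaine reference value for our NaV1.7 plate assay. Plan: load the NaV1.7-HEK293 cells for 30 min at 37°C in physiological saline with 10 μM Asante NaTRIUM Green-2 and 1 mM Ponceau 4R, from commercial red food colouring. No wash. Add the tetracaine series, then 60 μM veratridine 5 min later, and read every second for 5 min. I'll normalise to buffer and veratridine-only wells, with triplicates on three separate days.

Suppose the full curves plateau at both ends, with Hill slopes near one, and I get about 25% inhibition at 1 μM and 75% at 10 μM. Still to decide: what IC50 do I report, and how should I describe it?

I'll check first that the two points agree. With a Hill slope of one, 25% inhibition at 1 μM implies an IC50 of 3.0 μM, and 75% at 10 μM implies 3.3 μM. They fit a single curve, and low micromolar block is reasonable for tetracaine.

I wonder about the quencher, since Ponceau 4R is a sulfonated anion in large excess over a mostly cationic drug. To double the apparent IC50, it would have to bind half the tetracaine, requiring a dissociation constant near 1 mM. I can't exclude some pairing, but physiological salt weakens it, and nothing here suggests a large shift. The colouring and its additives are also the same in every well, so normalisation handles their constant optical effects.

Then I consider veratridine. It holds channels open and binds in a way that interacts with local anaesthetic block, while the membrane voltage is uncontrolled and the dye reports accumulated sodium. Tetracaine potency can vary severalfold or more with channel state, so this matters when comparing with patch clamp. It doesn't undermine a reference for this same assay, where those conditions are fixed.

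I would report an IC50 of about 3 μM (pIC50 about 5.5), using the geometric mean of the three daily fits with its confidence interval. I'd describe it as the functional IC50 for tetracaine inhibition of 60 μM veratridine-evoked sodium influx in NaV1.7-HEK293 cells, measured by no-wash Asante NaTRIUM Green-2 fluorescence with 1 mM Ponceau 4R after a five-minute preincubation, and state the response metric used.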